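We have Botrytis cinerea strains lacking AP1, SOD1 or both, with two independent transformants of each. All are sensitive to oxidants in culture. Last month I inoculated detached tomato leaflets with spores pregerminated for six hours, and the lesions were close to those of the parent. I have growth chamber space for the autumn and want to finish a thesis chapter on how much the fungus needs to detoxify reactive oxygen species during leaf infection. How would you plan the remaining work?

The usual approach is to repeat the tomato assay and declare the genes dispensable, but detached tomato can largely hide these defects. Even an ap1 mutant that looks normal there may be attenuated elsewhere. Your most important change is to add hosts.

1. Confirm that transformants agree and that unstressed germination and growth are normal.

2. Inoculate all strains simultaneously on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis leaves. Use three runs, five plants per host and at least three inoculations per plant and strain.

3. Use ungerminated conidia at 100,000/mL, because pregermination increases oxidant tolerance. Give bean and tomato 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, lay spore-bearing water-agar plugs over 10 µL of the bean medium.

4. At 48–60 hours, subtract droplet area from infected area and divide by the parent's mean for that host and run. Record the fraction of inoculations forming lesions too.

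5. Fit lesion size to strain, host and strain × host, accounting for run and plant. If the interaction is supported, report each host separately. One host may reveal a single deletion while another distinguishes the double.

6. Inoculate normal and RBOHD-impaired Arabidopsis. Choose an activation-impaired line, since the knockout has altered growth and defence hormones. The parent also benefits slightly from a weaker burst, so calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants). A confidence interval above one supports preferential rescue and implicates host oxidants. Expect only partial recovery.

Evidence for the host ranking is thin, and a weaker tomato burst is an untested explanation. Compare attached and detached tomato before attributing differences to species, and call a gene dispensable only in the assays you ran.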